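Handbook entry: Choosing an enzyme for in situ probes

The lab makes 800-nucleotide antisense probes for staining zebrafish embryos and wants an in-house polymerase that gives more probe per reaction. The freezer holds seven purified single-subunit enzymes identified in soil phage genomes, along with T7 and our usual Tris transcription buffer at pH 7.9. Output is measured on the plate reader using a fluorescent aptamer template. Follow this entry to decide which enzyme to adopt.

Include pH 6.5 on the first plate, before rejecting anything. Some phage polymerases have a narrow peak there, and our usual buffer can make them look about two to six times less productive. Even pH 7.0 can miss most of the gain.

1. Derive each promoter from the consensus of motifs upstream of several genes in that phage. Copying a fixed stretch before the capsid gene may cut the promoter short.

2. Run every enzyme, including T7, at pH 6.5 and 7.5 at 37 °C, with no-enzyme blanks. Add 6.0 and 8.0 if wells allow. Give cooler reactions priority only when the phage's habitat suggests them, because spare wells are usually better spent on pH.

3. Use 40 mM MES for pH 6.0–6.5 and HEPES for 7.0–8.0, since Tris buffers poorly below 7. Check pH at reaction temperature with NTPs and magnesium added, as these can shift it. Run two buffers at one shared pH to reveal effects of the buffer itself.

4. Take weak but active enzymes from pH 6 to 9 in half-unit steps, because whole units can skip a peak. Extend the series if an endpoint wins. Then adjust promoter, temperature and magnesium.

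5. Dilute all reactions into the same neutral dye buffer before reading, because pH also changes aptamer brightness. Calculate score = (candidate's best signal − blank) / (T7's best signal − blank).

6. Make a real probe with the leaders, quantify the purified RNA and run a denaturing gel. Choose by usable yield = total mass × full-length fraction, since a bright short reporter does not guarantee intact probe. If double-stranded RNA matters, measure it too, including T7 at matched pH.

The evidence for acidic optima is limited, and their frequency is unknown. Step 2 checks whether our enzymes have one. For a protocol whose pH cannot change, rank at that pH.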